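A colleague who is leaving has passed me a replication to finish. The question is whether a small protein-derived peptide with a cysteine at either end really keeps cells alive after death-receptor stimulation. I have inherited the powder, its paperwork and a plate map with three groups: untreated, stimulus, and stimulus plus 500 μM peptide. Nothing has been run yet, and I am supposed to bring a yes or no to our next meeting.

A quick run could have me announcing a failed replication when I had actually tested a different, toxic compound. Protection by an acetylated, amidated peptide does not carry over to the same residues with free ends. With terminal cysteines, the free form can do serious damage, and this map has no peptide-only wells to expose it.

The paperwork therefore comes first. If the original methods specify caps and our certificate reads H- and -OH, I should predict poor viability and little rescue from our powder. Neither fresh stock nor a counterion swap will add the missing caps, so I would reorder.

I cannot put a number on the harm, because it has barely been characterized. I can measure it by exposing unstimulated cells to each form at 10–600 μM, with our actual medium, seeding and timing. After subtracting blanks, I will divide treated by untreated signal and require about 0.9 or more.

My answer will come from capped, reduced peptide added with the stimulus, compared with reductant-matched controls for both ATP and dye exclusion.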